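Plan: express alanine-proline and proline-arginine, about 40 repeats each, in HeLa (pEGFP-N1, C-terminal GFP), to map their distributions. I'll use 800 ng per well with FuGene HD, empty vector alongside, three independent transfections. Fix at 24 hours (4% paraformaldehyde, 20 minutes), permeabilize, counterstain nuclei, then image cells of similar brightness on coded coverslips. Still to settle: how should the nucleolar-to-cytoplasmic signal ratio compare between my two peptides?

Forty repeats add roughly 7 kDa for alanine-proline and 10 kDa for proline-arginine to the 27 kDa of GFP. Both fusions are small enough to enter the nucleus well within 24 hours, so their distributions should mainly reflect what they bind.

Proline-arginine carries about 40 positive charges. Arginine-rich sequences promote nuclear import and bind ribosomal RNA and acidic nucleolar proteins such as nucleophosmin, so this fusion should accumulate in nucleoli. Alanine-proline is uncharged and soluble, with no comparable affinity, and should spread through the cytoplasm and nucleoplasm much like free GFP.

Could the tag, being larger than either peptide, dictate the pattern? It would need to supply its own targeting or mask the repeats. EGFP has no nucleolar preference, its modest negative charge is far short of cancelling 40 arginines, and both constructs share it. The empty vector will show that baseline, and matching brightness limits differences due to expression.

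I'll identify nucleoli as the DNA-poor regions within the counterstained nuclei, divide their background-subtracted mean GFP intensity by the cytoplasmic mean, and summarize by transfection.

The nucleolar-to-cytoplasmic ratio should be much higher for proline-arginine, roughly several-fold to tenfold or more, with bright nucleoli against dim cytoplasm. Alanine-proline should give a ratio around one or somewhat below, close to the empty vector.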